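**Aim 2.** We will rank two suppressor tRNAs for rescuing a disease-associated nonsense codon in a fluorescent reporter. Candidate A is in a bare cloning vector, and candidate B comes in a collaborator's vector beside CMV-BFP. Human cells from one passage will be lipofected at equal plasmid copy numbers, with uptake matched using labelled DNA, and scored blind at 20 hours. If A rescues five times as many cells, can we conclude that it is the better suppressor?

**Comments.** Unequal delivery is the usual objection, and your matching of copies and uptake answers it. However, the candidates differ in their surroundings as well as their sequence, since only one has an active gene next door. Adjacent transcription can alter a gene's output even across polymerase classes, so a comparison like this may rank the vectors instead of their inserts.

B carries the handicap. A strong Pol II cassette on the same plasmid can by itself reduce the fraction showing Pol III-dependent readthrough severalfold, to below 2% at 20 hours, in tandem and convergent layouts alike. Faulty nuclear localization is the suggested, unconfirmed cause. Good BFP expression and normally bright rescued cells would not exclude this. A fivefold gap could thus arise between identical tRNAs, and you might discard the better candidate.

Please move B into exactly the backbone used for A, confirming that it has no Pol II cassette. If you want BFP, co-transfect it in both arms and check that it leaves rescue unchanged. Keep B's original vector as an additional arm to reveal any vector penalty, and include BFP alone for background. Report rescued cells as a percentage of all live cells, with brightness listed separately, and rank the candidates only from the matched backbones.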